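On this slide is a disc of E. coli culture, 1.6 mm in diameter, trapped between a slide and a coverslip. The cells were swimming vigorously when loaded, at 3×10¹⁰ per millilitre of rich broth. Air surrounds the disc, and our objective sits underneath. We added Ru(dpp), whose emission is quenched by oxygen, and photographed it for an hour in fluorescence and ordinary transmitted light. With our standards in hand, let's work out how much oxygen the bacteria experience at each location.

Think about what the bacteria do before you think about the dye. In the middle they use up the oxygen, stop swimming and drop to the floor. We are now looking through something like frosted glass. The dye appears dimmer, and dimmer means more oxygen, so a pixel-by-pixel conversion puts oxygen in the very place that has none. Would a shaken standard with equally many cells rescue us? Not reliably, because its cells are still suspended.

First, predict whether this will happen. Oxygen penetrates a distance L = √(D·c_sat/(k·n)). That is diffusivity times saturation concentration, over uptake per cell times density, all under the root. In broth, each cell takes about 3×10⁵ molecules a second, giving nearly 200 µm. Our radius is 800, so expect a core.

Second, and this matters most, find that core in the transmitted-light pictures. Draw around the dense patch and zoom in to see that swimming has ceased. Draw it again in every frame, because the patch can grow, linger or vanish. Cover it and label it inferred anoxic. When there is no patch, you may use the whole disc.

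Third, turn to the surrounding ring, where swimming keeps cells mixed from top to bottom. Subtract background and average by distance from the edge, marking the crowded outermost band as suspect. Divide by the air-saturated signal to get F, and call the oxygen-free standard's ratio F₀. Then c/c_sat = (F₀/F − 1)/(F₀ − 1). If your standards don't obey that relation, use their measured curve. For total oxygen, integrate just this ring.

Finally, test yourself. The ring should start out about L wide, with oxygen dwindling to nothing at its inner border. Let the outer edge fall below saturation if it does, since crossing the interface takes time.

Remember that we deduced the central zero. Lifetime imaging could test it. With open drops, permeable walls or cells that swim anaerobically, our reasoning may not hold.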